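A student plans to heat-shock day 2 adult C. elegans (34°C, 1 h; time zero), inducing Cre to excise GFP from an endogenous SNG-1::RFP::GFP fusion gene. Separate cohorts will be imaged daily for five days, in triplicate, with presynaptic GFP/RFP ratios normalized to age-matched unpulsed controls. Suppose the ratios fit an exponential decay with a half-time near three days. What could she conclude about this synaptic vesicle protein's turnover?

I picture the worm spending an hour at 34°C. It mounts a heat-shock response, slows translation and makes Cre, then recovers over the following hours. Unpulsed controls miss this experience, so could she be measuring stressed turnover? To distort a three-day half-time substantially, the disturbance would have to last days or remove much of the protein at once. A brief, sublethal pulse is unlikely to do either, and a large early loss would appear as a step in the curve. Each cohort is imaged only once, so mounting stress cannot accumulate.

Inside the neuron, Cre needs time to act, and existing messenger RNA keeps producing green protein for a while. I would roughly expect a lag of hours, which is modest against three days. Neurons that escaped excision would stay green and raise the plateau, but that would need to be a sizeable fraction to matter, and uniformly fading synapses would argue against it.

Meanwhile, old molecules carry both colours and their replacements carry only red. The neurons no longer divide, and the ratio, normalized to worms of the same age, follows the share of old protein remaining.

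I think she can conclude that tagged SNG-1 at these presynapses is replaced with a half-time of about three days, or roughly 20% per day, from day 2 of adulthood. This is consistent with one dominant kinetic pool. It equals a removal half-life if the total pool stays roughly steady, though it does not say where the protein is degraded.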